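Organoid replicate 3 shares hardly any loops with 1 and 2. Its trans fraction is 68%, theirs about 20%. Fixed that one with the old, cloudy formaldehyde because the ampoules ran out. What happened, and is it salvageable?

The old formaldehyde almost certainly under-fixed that sample. Cloudiness means it has polymerised to paraformaldehyde, leaving less active fixative. With too few crosslinks, chromatin comes apart during digestion and fragments ligate at random. Most random partners lie on other chromosomes, which explains both the 68% trans and the missing loops.

I'd replace the replicate. More sequencing or recapturing the same library won't repair the ligations, and filtering out trans reads leaves random cis products behind. Keep it out of the joint calls and document the exclusion using the trans fraction and fixation record.

For a quick check, run all three through identical processing, downsample to equal numbers of unique cis pairs, and compare distance decay and aggregate signal at the loops from replicates 1 and 2. A flatter decay and weak aggregate signal confirm that the library is noisy. If clear enrichment survives, it can offer qualitative support for strong contacts, but I wouldn't use it for differential analysis. The other plausible contributor is nuclear damage from harsh dissociation or lysis, particularly if viability was poor. That looks similar in the reads, so check your prep notes.

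For the repeat, use a fresh methanol-free ampoule and match replicates 1 and 2 exactly. Typical conditions are 2% for 10 minutes at room temperature, followed by a 125 mM glycine quench. Remove the Matrigel thoroughly, and check that nuclei remain intact after lysis. If ampoules are still unavailable, freshly dissolved paraformaldehyde is a good substitute. Don't use spare pellets from the bad fixation, as they will share the problem.

Before paying for capture, sequence a million or so read pairs from the Hi-C library and confirm that the trans fraction is close to that of your good pre-capture libraries. Meanwhile, carry on with replicates 1 and 2. If you can't get more organoids, two good replicates will give a more reliable loop set than adding this third.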